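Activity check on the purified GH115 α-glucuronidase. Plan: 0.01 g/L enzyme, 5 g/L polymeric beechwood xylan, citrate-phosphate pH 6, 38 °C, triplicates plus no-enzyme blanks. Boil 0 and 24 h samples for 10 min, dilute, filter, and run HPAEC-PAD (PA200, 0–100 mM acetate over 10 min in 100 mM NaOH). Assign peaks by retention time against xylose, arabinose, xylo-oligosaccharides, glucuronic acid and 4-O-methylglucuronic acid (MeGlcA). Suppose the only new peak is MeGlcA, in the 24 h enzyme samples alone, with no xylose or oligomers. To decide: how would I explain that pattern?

The first thing to consider is whether your substrate suits the enzyme. Classical α-glucuronidase assays use short aldouronic acids, because GH67 enzymes generally need MeGlcA on the non-reducing terminal xylose. Polymeric xylan offers very few such sites, but GH115 enzymes can remove MeGlcA from internal residues. Commercial beechwood xylan carries plenty of these α-1,2-linked side groups, and its usual alkaline extraction removes the acetyl groups that could obstruct access. At roughly 10% MeGlcA by mass, your 5 g/L contains around 2–3 mM, so even partial release should be easy to detect.

PAD responds to many carbohydrates, so a retention match alone could mislead. Here, though, an impostor would have to arise only with enzyme and time, coelute with MeGlcA, and appear without any companion products. The best candidate is a neutral or acidic xylo-oligosaccharide from contaminating xylanase, but that activity would normally give a series of peaks. Glucuronic acid is covered by its own standard, and anything carried in with the enzyme would appear at time zero. Misassignment is therefore unlikely, although spiking a digest with MeGlcA would be an easy confirmation. Release caused by incubation or boiling would also appear in your no-enzyme blanks.

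I would explain the pattern as the expected debranching activity of GH115. Your enzyme hydrolyses the α-1,2 bond between MeGlcA and xylose on polymeric glucuronoxylan, without needing a xylanase first. The β-1,4 backbone remains polymeric, so it gives no xylose or short oligomer peaks, and any that aggregates after debranching is removed by the filter. You can report α-glucuronidase activity on beechwood xylan with no detectable xylanase or xylosidase activity under these conditions. The 24 h point gives the extent of release, and you would need earlier points for a specific activity.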